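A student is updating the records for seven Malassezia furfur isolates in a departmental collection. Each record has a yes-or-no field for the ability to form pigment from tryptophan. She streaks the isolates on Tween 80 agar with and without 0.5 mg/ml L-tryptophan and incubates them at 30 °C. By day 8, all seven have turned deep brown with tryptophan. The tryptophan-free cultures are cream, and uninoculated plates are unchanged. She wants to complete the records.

**1. When does this agar give a misleading answer?**

It misleads when a pale culture is taken for a poor producer. At tryptophan doses up to 0.5 mg/ml, some capable strains barely colour on it, since pigmentation depends on the strain and on its carbon, nitrogen and inorganic sulfur supply. A pale isolate would need testing on peptone-free mDixon and, if still pale, on a glucose, salts and lipid medium containing sulfate.

**2. Does that concern apply to her plates?**

No, because every isolate browned. The agar can hide an ability to make pigment, but here it has hidden none. The cream controls show that the colour requires tryptophan, and the unchanged uninoculated plates show that it requires the yeast. There is no negative result for another medium to overturn.

**3. What should she enter?**

She should enter "yes" for all seven and note the medium, dose, temperature and day of reading. The field asks only whether pigment can form, so her existing plates answer it and she needs no further cultures.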